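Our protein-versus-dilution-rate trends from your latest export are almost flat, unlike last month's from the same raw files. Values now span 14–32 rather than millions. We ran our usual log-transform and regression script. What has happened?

The new export is almost certainly already log2-transformed, so your script has logged it a second time. Values of 14 to 32 correspond to intensities of about 16,000 to 4 billion, which is a normal range. A second log2 squeezes them into 3.8 to 5, making a typical slope about 16 times smaller.

Rerun with the log step switched off. Alternatively, raise 2 to the power of each value and use the script unchanged, which is safer if it uses another log base or filters or normalises on linear intensities. Discard the flat run, including its p-values.

To confirm, take one sample and plot the new values against log2 of last month's. They should fall on the identity line. A constant offset would mean the normalisation also changed, which matters for your slopes if it differs between samples. Scatter, or numbers where there used to be blanks, would suggest a different intensity column or added imputation. In either case, use last month's file until the export settings are matched.

Make sure missing values stay missing, since a zero among log intensities can dominate a regression. It's also worth making the script stop before the log step whenever the largest input is below 100.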